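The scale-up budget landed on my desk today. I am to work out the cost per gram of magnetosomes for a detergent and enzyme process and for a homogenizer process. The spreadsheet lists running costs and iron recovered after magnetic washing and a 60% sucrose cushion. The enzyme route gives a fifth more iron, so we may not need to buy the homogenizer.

My denominator has to be free magnetosomes, and this iron may include intact bacteria, which can survive that purification. With magnetite making up only about 25–45% of cell iron, 90% lysis could exaggerate output by a quarter to nearly a half. Poor breakage alone could explain the extra fifth.

I cannot use a theoretical range as a correction. I will request cell counts with a permeant DNA stain before and after lysis, plus electron micrographs of both products. Wherever cells persist, I will cost the process using iron measured after further disruption and purification, including that extra work.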